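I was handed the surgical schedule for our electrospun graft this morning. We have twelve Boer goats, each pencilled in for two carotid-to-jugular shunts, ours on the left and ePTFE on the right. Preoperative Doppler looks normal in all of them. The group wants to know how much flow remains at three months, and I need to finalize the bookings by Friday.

That schedule leaves no healthy jugular. Both materials can narrow the outflow within a month or so, and with both sides obstructed I could lose goats to brain edema. I'll book one shunt each, randomize material and side, and preserve the opposite vein.

I'll also image both jugulars weekly. Narrowing on both sides endangers the brain even with good shunt flow, so it gets prompt veterinary review and closer observation.

Reports are few and conflicting, so I'll check whether this holds here using our scans and the brain of any goat that dies early.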